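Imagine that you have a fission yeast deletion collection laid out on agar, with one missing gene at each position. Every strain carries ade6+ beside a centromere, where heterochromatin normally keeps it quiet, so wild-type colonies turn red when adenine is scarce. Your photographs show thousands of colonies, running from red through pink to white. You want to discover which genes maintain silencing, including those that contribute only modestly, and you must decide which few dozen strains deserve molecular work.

Build your shortlist from the strains that grow when you leave adenine out altogether. Sort colony sizes into four classes: strong, intermediate, barely above wild type, and wild type. Keep the top two, with no colour requirement and no quota for pink colonies.

Why pass over such an inviting colour scale? White colonies are good candidates, but pink ones make a long, unrewarding list. Known silencing genes are around four times as concentrated in the intermediate growth class as in the intermediate colour class, perhaps because pigment responds to many things besides silencing.

In practice, you pin four replicates on adenine-free PMG and allow about five days at 32°C. Wild type and clr4Δ mark the ends of your scale, and you score once a mild mutant such as sir2Δ has pulled clear of wild type.

This advice rests on narrow evidence, so check it in your own library. For each class of each readout, divide known silencing genes by total strains, and extend your list until known genes stop appearing. Finally, verify the deletions and measure native repeat transcripts.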